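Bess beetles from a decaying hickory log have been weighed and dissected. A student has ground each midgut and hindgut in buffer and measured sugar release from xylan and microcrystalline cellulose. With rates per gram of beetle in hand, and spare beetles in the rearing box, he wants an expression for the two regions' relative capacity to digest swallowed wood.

Grinding yields T = L + W, luminal plus wall activity. Midgut wood lies within the peritrophic membrane, so probably only L reaches it. Defining f = L/T gives

L(hindgut)/L(midgut) = [T(hindgut)/T(midgut)] × [f(hindgut)/f(midgut)].

If midgut activity is one-fifth luminal and hindgut activity almost entirely luminal, whole segments skew the ratio nearly fivefold. Body mass cancels and corrects nothing.

He should therefore slit fresh segments, rinse out fluid and particles before grinding, assay contents and walls separately, and compare luminal totals. This also measures f, which varies among species and is sparsely documented.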